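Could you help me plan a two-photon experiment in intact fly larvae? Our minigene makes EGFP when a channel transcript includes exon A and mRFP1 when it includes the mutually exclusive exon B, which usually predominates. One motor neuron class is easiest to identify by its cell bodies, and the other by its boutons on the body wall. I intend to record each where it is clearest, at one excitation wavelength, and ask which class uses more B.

Record both classes in the same compartment, ideally in both somata and boutons. Although the fluorophores are soluble, terminals can favor the dominant exon more strongly than somata, so your plan could make identical neurons look different. Two-photon imaging does not remove that risk. The evidence covers one gene, so measure your own shift with a two-sided test.

1. Build a second minigene with the colors exchanged, checking that the upstream fluorophore has no stop codons when read out of frame.
2. Image both lines at fixed wavelength, power and gain, avoiding mRFP1 aggregates.
3. For each class and compartment, take R1 as red/green with B red, and R2 as green/red with B green. Compare classes using the molar B:A reporter ratio, sqrt(R1 × R2). Check that red's relative detection efficiency, sqrt(R1/R2), agrees between classes.
4. Calculate D = log2[(B/A in boutons)/(B/A in somata)] per larva, and average within each line. An exon-linked shift keeps its sign across lines, whereas a color artifact reverses it.
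5. Try sparser expression and different background estimates, since stray light can bias both lines alike.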